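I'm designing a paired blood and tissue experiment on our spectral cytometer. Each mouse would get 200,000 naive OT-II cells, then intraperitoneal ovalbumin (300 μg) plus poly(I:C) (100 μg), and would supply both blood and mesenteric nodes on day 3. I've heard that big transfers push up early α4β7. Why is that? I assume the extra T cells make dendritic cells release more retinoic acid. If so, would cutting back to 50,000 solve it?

The effect is real, but its cause is unknown, so your retinoic acid explanation remains a guess. With this immunization, both 50,000 and 200,000 cells give a greater α4β7+ donor fraction in mesenteric nodes on day 3 than 5,000 cells do. Cutting back to 50,000 will therefore not solve it. Going down to 5,000 throughout would cost you the pairing, because day 3 blood would hold too few donor cells to phenotype.

Here is how I would run it.

1. Keep 200,000 cells for the mice supplying paired samples. You need the large transfer to see circulating donors this early.

2. Add a group receiving 5,000 cells from the same preparation, for nodes only. Allocate mice randomly, and give everyone the same immunization in the same session.

3. Harvest both groups on day 3. The doses give similar fractions by day 5, so a comparison made then would falsely reassure you about your early samples.

4. Stain all nodes with one antibody mix, and use the same unmixing settings and gates. Run as much of each low-dose sample as you can, since donor events will be fewer.

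5. Work out the α4β7+ percentage among node donor cells for each mouse. Subtract the mean of the 5,000-cell group from the mean of the 200,000-cell group, and calculate a 95% confidence interval treating the groups as independent.

6. Leave the blood percentages as measured. The subtraction tells you about nodes and cannot serve as a correction for circulating cells.

When you write it up, describe the result as a difference in receptor expression, since an effect on entry into the gut has not been established. Present the paired data as coming from a 200,000-cell transfer, and place the node difference next to them with its interval and both cell doses.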